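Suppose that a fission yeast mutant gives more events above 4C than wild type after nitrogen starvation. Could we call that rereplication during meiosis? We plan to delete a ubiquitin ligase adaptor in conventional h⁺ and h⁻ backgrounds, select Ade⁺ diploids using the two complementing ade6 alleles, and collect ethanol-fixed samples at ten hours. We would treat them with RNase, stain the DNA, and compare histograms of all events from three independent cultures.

Best answer: You would be inferring what happened inside one cell from the total signal in one particle. Whenever members of a population can join together, a larger signal may mean either that one made more or that two were counted as one. The inference is weakest when the preparation leaves some members able to pair up.

Your diploids are such a preparation. Selection through ade6 doesn't stabilize mat1, and, probably because switching continues, some cells express only one mating type and some mate. Two fused or adhering diploids can register above 4C without either genome having been copied more than once. Meanwhile, unmated single-type cells should stay at 2C. If your mutant culture happened to mate or clump more, you could report a failure of replication control that never occurred. On its own, the result would show only an excess of high-DNA particles.

Test the idea in diploids whose parents are mat1-P H1Δ17 and mat1-M H1Δ17, so that neither allele can switch. Link natMX to one and hphMX to the other, and delete the adaptor in both parents with a third marker. After mating, select on both antibiotics and use fresh colonies. Check that the matching wild type sporulates within 24 hours without mating, and gate out clumps in every sample. Then examine the mutant by microscopy. A case for rereplication needs the extra DNA to persist in single, unfused cells.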